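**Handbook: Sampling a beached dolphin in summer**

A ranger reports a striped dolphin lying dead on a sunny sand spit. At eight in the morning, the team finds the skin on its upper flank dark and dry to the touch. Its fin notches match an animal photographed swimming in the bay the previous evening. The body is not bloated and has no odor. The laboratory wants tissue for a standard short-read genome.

Skin can be a poorer source of intact DNA than frozen deep muscle once a carcass has mummified, probably through prolonged weathering. This dolphin was alive yesterday, so it has had no such exposure. Use skin as usual.

1. Record the carcass as fresh, stage 2 of 5, because its condition determines which tissue to use.
2. Cut skin with a clean blade. Skin generally supplies the most and purest DNA, and fragment length is normally good this soon after death.
3. Freeze it at −20 °C or place it in 96% ethanol. Either suits fresh skin, so choose whichever is available sooner.
4. Bag and freeze some muscle if convenient, since a second tissue is a useful spare.
5. Digest the skin overnight, as it breaks down slowly, and extract normally.
6. Run the routine gel or automated electrophoresis check. Laboratories report mixed results on tissue choice, and concentration alone cannot confirm integrity.
7. Submit the skin extract once its integrity, amount and purity each satisfy the provider, since any one can limit a library.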